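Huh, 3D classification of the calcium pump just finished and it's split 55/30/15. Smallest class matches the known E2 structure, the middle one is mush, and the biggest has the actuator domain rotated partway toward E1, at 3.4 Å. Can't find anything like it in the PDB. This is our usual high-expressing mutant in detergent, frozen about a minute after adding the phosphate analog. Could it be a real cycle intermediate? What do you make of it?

It could be, but my best bet is an E2P-like state whose actuator position reflects the analog, mutation or detergent. These pumps normally turn over in well under a second, so after a minute you are probably seeing a trapped or equilibrated population. That could still resemble a real intermediate, although particle fractions won't tell you its importance in the cycle.

First check whether it is really new. Superpose on the P domain and compare against the beryllium, aluminum and magnesium fluoride structures, including those of related pumps, since each analog positions the actuator somewhat differently. Then look for analog and magnesium at the catalytic aspartate, and inspect the actuator's dephosphorylation loop, calcium sites and luminal gate. Bound analog with a coherent rearrangement of the linkers and M1 to M4 would be encouraging. An empty site suggests incomplete binding and a loosely docked actuator, so try a 30 to 60 minute incubation.

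Next, make sure it isn't an average of several positions. The actuator itself should show side chains, whatever the global resolution. Pool all three classes and run 3D variability analysis or focused classification without alignment, using four to six classes, then repeat from fresh ab initio models. The mush may be damaged particles or the mobile part of a continuum. These checks take a day or two, and I'd do them before making more grids.

If the class holds up, the key experiment is wild type under identical conditions, followed by nanodiscs to test the detergent. Measure the mutant's calcium-dependent ATPase activity alongside wild type, and control free calcium with EGTA, because a few micromolar of contamination can pull the pump toward E1.

Finding the same conformation in wild type, in lipid and during ATP turnover would make a strong case, especially with supporting kinetics. If it appears only in the mutant, I'd describe it as a mutant-stabilized conformation and test which step has slowed.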